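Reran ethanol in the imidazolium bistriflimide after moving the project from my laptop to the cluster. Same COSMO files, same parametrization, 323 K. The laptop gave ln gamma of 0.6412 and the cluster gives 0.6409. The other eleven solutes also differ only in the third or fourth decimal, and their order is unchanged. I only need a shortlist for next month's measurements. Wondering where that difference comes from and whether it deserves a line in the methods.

It's almost certainly harmless numerical variation, so go ahead with your shortlist. A shift of 0.0003 in ln gamma is 0.03% in gamma, far below the few percent uncertainty of a typical measurement.

There are two likely sources:

- The machines may have different COSMOtherm versions or builds, whose iterations stop at slightly different points.
- A default, such as the convergence threshold, may differ, or the temperature may be 323 K in one input and 323.15 K in the other.

Comparing the output headers and inputs should show which, if you're curious. The difference doesn't need a line in the methods. Just report the software version, parametrization, quantum chemical level and mole fraction convention, and take all your final numbers from one machine.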